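Miniature lung tissues can turn compact and sickly when pushed hard to become gas-exchanging cells. Removing growth signals while adding a drug gives strong identity markers but, for unknown reasons, makes intact cells hard to recover. The drug alone serves better when live cells are wanted.

Gourd seeds soaked in bacteria that deliver a gene-silencing construct respond best to a fairly thin suspension. A thick one silences fewer seedlings, possibly through stress. In each case the strongest treatment gives less usable product.

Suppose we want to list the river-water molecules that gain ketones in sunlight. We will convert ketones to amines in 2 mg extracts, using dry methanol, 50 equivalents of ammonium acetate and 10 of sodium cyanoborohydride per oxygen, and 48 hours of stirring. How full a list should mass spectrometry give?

Here too a forceful setting goes unchallenged, although yields often crest and then decline. Reagent dose stands in for bacterial density or the harsher medium, and detectable amines for usable seedlings or cells. Expect gaps, with some real ketones scored as absent.

For river organic matter, nitrogen-containing signal at 50/10 is about half that at 10/2, nearly as poor as with a fivefold underdose. Nobody knows why. Start at 10/2, flank it with lower and higher doses and reagent-free controls, and choose where that signal and extracted nitrogen both peak. Acidify in a fume hood, as hydrogen cyanide can form. Stirring for a week raises conversion, but lengthens the list only modestly and sacrifices carbon.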